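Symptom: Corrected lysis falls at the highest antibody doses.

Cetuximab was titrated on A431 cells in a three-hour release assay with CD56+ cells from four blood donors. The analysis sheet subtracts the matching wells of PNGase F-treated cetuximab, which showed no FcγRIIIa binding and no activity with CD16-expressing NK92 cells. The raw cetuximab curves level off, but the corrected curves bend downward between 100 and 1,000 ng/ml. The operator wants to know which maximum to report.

The subtraction is probably removing real killing. Primary CD56+ cells are far more sensitive than NK92 cells, so deglycosylated antibody can remain active, shifted roughly 200-fold rightward and reaching around 40% of parental lysis by 1 µg/ml. The size needs measuring for cetuximab.

Subtract only each donor's lysis with effectors and targets without antibody. Plot both antibodies separately and report the parent's plateau. If the control is still rising, give its top-dose lysis and its concentration shift at equal lysis. Call it silent only at doses where it matches the antibody-free baseline.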